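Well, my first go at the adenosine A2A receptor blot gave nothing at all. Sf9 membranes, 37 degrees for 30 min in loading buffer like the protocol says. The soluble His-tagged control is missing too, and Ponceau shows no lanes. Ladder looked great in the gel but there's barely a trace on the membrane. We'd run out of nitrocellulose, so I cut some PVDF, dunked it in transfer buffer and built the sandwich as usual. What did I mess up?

You almost certainly missed wetting the PVDF in methanol. Unlike nitrocellulose, it's too hydrophobic to wet in transfer buffer, so it binds hardly any protein, ladder included.

Run a fresh gel with the same sample treatment. Soak the PVDF in 100% methanol for 30 seconds until evenly translucent, rinse in water, then equilibrate in transfer buffer for five minutes. Keep it wet while building the sandwich, and rewet in methanol if white patches appear.

Check for a strong ladder and Ponceau lanes before spending any antibody. If they're still missing, Coomassie stain the gel. Protein left behind points to poor current or contact, while an empty gel suggests a reversed sandwich, so check that the membrane is on the positive side.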